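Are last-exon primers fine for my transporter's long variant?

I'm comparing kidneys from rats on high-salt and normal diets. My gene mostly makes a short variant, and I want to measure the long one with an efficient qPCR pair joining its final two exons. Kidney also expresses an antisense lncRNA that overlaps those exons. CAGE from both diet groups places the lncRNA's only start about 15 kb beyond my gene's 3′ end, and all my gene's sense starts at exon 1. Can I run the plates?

**Best answer**

Yes, go ahead. Distal primers become misleading when an antisense promoter lies inside the gene and also launches a sense RNA that splices onto the remaining exons. You would then need a forward primer upstream of that promoter.

Your lncRNA starts beyond the gene's end, and your sense transcripts all begin at exon 1, so there is no such RNA to count. Overlap alone is harmless here because the antisense RNA lacks your spliced junction. Keep the pair, include no-RT controls, and compare diets after your usual reference gene normalization.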